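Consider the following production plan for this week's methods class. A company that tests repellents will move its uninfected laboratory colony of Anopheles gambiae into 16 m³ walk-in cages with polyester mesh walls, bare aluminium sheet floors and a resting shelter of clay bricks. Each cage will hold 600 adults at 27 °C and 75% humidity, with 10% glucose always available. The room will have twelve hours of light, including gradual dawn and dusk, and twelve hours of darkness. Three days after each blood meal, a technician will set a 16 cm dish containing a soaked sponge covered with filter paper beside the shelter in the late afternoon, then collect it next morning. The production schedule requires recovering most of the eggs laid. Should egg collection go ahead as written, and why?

Recovering most of the eggs requires females both to be ready to lay and to choose your dish over everything else in the cage.

Readiness looks fine. At 27 °C, eggs mature in about two to three days, and Anopheles gambiae lays mainly around dusk and during the night, when the dish is present. Wet filter paper is a suitable substrate, and a soaked sponge should keep it damp overnight at 75% humidity. Females need not all lay at once, so crowding is unlikely to be limiting. Glucose feeders offer little wet surface, and the bricks should not compete unless they are wetted.

The floor is harder to dismiss. Gravid females find water partly by sight, and can drop eggs while hovering, without touching the surface. In dim light, bare aluminium could present a broad sheen resembling a pool. Metal polarizes reflected light much less than water does, and the dish supplies moisture cues, but neither fact ensures that females will ignore the floor.

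The difference in area is large. The dish covers about 3.14 × 0.08 × 0.08 = 0.02 m², whereas a cage 2 m high would have 16/2 = 8 m² of floor. Eggs scattered there would dry out and be easy to miss, so the loss could pass for low fecundity even while the dish yielded some eggs every time.

I would therefore change one thing before going ahead: cover the aluminium with a pale, matt, washable surface and keep it dry, leaving the dish and timing as planned. During the first cycle, count eggs on a few measured floor patches and scale up to compare with the dish.

With the floor covered, I expect the dish to receive most of the eggs. Substantial laying on bare metal is a plausible risk rather than a certainty, but it is cheap to prevent when your schedule depends on recovery.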